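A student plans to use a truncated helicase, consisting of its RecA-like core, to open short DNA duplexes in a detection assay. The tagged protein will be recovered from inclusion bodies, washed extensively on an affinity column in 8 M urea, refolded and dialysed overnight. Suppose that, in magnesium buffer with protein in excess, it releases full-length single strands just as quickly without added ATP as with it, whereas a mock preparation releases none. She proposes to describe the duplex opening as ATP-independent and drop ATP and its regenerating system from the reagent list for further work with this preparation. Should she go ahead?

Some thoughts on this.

Leaving ATP out shows independence only if none arrives by another route. Helicases purified in their native state can carry bound nucleotide, and with protein in excess even one turnover might open a short duplex. This protein, however, will have been unfolded in 8 M urea, washed extensively while held on a column, and dialysed overnight. Unfolding destroys the nucleotide pocket and washing removes what it held, so meaningful carryover looks very unlikely. A contaminating host motor would equally lack fuel.

Could something else imitate strand separation? A nuclease could release signal, but the products are full-length single strands. Residual urea or spontaneous melting could open a marginal duplex, but dialysis should remove the urea, and the mock preparation releases nothing. The mock also argues against a general host contaminant, although it cannot exclude one that travels specifically with this protein.

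Is the result physically reasonable? A RecA-like core can bind single-stranded DNA, and excess protein can capture strands as the ends of a short duplex fray. Binding energy then pays for opening, with no hydrolysis needed. The truncated or refolded protein may have lost its motor activity altogether, which would explain why ATP adds nothing. That would matter if she claimed catalytic, processive unwinding or extended the conclusion to the intact helicase, but she is only describing duplex opening by this preparation. Equal rates with and without ATP also suggest she loses nothing in practice by omitting it.

I think she should go ahead, and I'm confident of that for short duplexes with protein in excess, as tested. She can describe the opening as ATP-independent under those conditions and drop both ATP and the regenerating system.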